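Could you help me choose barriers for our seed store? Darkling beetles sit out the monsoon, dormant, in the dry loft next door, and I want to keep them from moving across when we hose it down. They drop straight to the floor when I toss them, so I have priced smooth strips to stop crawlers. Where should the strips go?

Check for flight before buying, because strips won't stop airborne beetles. Tossing can leave dormant fliers completely unmoved, whereas hosing could send them flying. Make an island from an earthen tile half immersed in water, touching no tray wall, and release about 20 beetles onto its wet surface. To reach somewhere dry, they must take wing. If any do, screen the store's windows and vents as well as fitting strips at entrances. This test has had little validation, so if none leave, try it with active adults and try another escape stimulus before ruling out screens.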